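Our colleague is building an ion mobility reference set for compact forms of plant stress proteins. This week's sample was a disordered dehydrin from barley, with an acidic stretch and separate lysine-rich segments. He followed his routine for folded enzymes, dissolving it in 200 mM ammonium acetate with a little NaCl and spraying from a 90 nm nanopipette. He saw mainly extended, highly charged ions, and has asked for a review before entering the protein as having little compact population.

That entry is premature, because the buffer may have opened the protein. Dissolved ions screen attraction between its acidic and basic segments, and the expanded chains carry more charge when sprayed. Extra sodium would worsen this, since adducts offer little compaction.

He should repeat the measurement in about 20 mM ammonium acetate alone. Removing only NaCl leaves most of the screening, because 200 mM ammonium acetate itself contributes 200 mM ionic strength. The effect is not established across proteins, so he should compare both buffers using intensity-weighted distributions summed over all charge states.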